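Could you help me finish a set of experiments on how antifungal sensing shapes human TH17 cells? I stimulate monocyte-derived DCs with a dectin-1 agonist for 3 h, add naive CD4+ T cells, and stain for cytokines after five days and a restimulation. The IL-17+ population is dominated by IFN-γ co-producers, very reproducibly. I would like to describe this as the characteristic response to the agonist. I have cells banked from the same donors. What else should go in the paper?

Test your priming time first, because changing it could reverse your conclusion. Dectin-1 induces IFN-β, which induces integrin β8 over many hours. Integrin αvβ8 and MMP14 then activate TGF-β, which holds back IFN-γ. Your T cells probably start responding before this happens, and the remaining days do not make up for it. Such a bias would reproduce in every donor.

1. Run the decisive comparison. Prime each donor's DCs for 3 h and for 48 h, with unstimulated controls. Co-culture 1:1 with naive T cells for five days and restimulate.
2. Follow active TGF-β with reporter cells at several times, including the moment T cells go in. An ELISA on acid-treated samples measures total TGF-β and will miss the change.
3. Supply active TGF-β1 at 20 ng/ml to short-primed co-cultures. If its absence is responsible, co-producers should drop to around a fifth of IL-17+ cells.
4. Add a blocking antibody against TGF-β receptor II at 5 µg/ml to long-primed co-cultures. Expect co-producers to become the majority again. Keep using naive cells, since memory cells shift less.
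5. Report total IL-17+ frequency alongside double-positive cells divided by all IL-17+ cells. A steady total can hide a large change in phenotype.
6. Sort IL-17+ cells and compare the non-pathogenic markers IL10, MAF and PTGDS with the pathogenic markers IFNG, TBX21, IL1R1 and CXCL3. GM-CSF is less informative, and no profile proves pathogenicity in vivo.

Should co-producers still dominate at 48 h, examine type I interferon. Both blocked signaling and excess IFN-β prevent TGF-β activation, and excess also reduces total IL-17+ frequency.

These expectations rest on few donors in one laboratory, using curdlan or heat-killed Candida. Let your reporter time course decide whether 48 h is enough, and repeat it for other DC types, receptors or live fungi.

Attach the priming time to every claim. For now, you can say that co-producers predominated after 3 h of priming, possibly because T cells were added before TGF-β became active.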